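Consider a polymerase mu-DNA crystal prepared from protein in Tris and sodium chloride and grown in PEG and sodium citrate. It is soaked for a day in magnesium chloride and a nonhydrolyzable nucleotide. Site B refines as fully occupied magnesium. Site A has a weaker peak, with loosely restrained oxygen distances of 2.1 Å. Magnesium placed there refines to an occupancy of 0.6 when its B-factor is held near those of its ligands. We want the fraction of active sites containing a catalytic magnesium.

A diffraction map averages over all copies of a site. Its effective electron count is therefore approximately N = Σ fᵢZᵢ, where fᵢ is the fraction holding ion i and Zᵢ is that ion's electron count. Empty copies contribute nothing.

The crystal's history determines which terms belong in the sum. Growth in concentrated calcium would require an 18-electron term, because calcium can dominate site A long after site B has exchanged. This crystal was prepared in sodium salts and soaked in magnesium, so the calcium term is zero.

Both remaining ions have 10 electrons, giving N = 10(f_Mg + f_Na). A magnesium model at occupancy q supplies 10q electrons, and matching the two gives q = f_Mg + f_Na. Appreciable sodium would pull the distances toward 2.3-2.5 Å. They stay at 2.1 Å, so f_Na is small and f_Mg ≈ q.

The direct reading thus holds, and roughly 60% of the sites contain magnesium. Report this as approximate, since occupancy trades off against B-factor and water may enter otherwise vacant sites.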